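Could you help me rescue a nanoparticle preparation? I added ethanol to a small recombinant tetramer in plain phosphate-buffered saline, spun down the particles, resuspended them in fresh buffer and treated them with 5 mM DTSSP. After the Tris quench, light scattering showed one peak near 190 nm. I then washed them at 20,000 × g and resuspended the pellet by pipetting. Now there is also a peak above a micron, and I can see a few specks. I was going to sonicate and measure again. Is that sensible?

Reporting the present average diameter would probably mistake pieces of pellet for large particles. Scattering weights big objects so heavily that a few clumps can dominate the reading.

DTSSP can increase particle size when it is present while ethanol is driving the protein together, and that calls for changing the order of addition. Your particles assembled without it, met it only in aqueous buffer, and were still small after quenching. The change came with the wash, so go ahead and sonicate.

Keep the tube on ice and use short pulses with rests between them, avoiding foam. Measure an aliquot after each round, using the same buffer and dilution as before, and stop when the distribution no longer changes. If specks remain, remove them with a brief low-speed spin and assay the supernatant to see how much protein you have kept. Should the large peak persist, electron microscopy will show whether it consists of small particles stuck together. For future batches, keep your crosslinking conditions and sonicate after the last spin.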